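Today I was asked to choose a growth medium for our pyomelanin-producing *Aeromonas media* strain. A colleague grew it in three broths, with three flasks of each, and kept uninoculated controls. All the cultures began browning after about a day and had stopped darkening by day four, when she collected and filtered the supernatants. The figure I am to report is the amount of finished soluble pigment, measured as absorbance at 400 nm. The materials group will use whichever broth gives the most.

Is day four too late? It would be if I were looking for free homogentisate to identify the pathway. That precursor can be nearly gone while a culture is still darkening, so it has to be sampled at the first visible colour, and its absence from an old flask says little.

Here, though, I am measuring the finished pigment. It accumulates as the precursor is used up and remains in the supernatant. The flasks had all stopped darkening, so these are the right samples. Readings at first colour would mostly tell me which broth started soonest.

I will go ahead with the ordinary endpoint comparison. I will blank each supernatant against its own uninoculated broth, since the media have some colour themselves. Anything above the linear range gets diluted, along with its blank, and I will multiply the reading by the dilution factor. Then I will report the mean and spread for each broth and recommend the highest, provided its lead is clear against the variation between flasks. No new cultures are needed.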